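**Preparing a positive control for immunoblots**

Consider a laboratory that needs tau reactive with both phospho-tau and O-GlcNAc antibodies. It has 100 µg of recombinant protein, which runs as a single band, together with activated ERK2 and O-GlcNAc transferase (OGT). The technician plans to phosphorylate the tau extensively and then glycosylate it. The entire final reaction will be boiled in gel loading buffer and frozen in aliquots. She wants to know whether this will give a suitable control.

Phosphorylate first, as planned. Heavily phosphorylated tau accepts roughly 1.4 times as much O-GlcNAc, a modest gain that is worth taking here.

This order becomes a liability when a preparation depends on reversed-phase chromatography to raise its sugar content. A C8 column enriches glycosylated tau before phosphorylation but does not detectably do so afterward, probably because the phosphoforms elute over overlapping ranges. Such preparations call for glycosylation, enrichment and recycling ahead of the kinase. In this case the whole reaction goes into loading buffer, so there is no separation to protect.

Incubate tau at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Heat at 75°C for 15 minutes, centrifuge and desalt the supernatant. Concentrate it, then add 10 µM OGT and 10 mM UDP-GlcNAc and allow three days at pH 7.6 and 31°C.

Blot the product beside untreated tau and a portion that received no OGT, to confirm that the signals depend on modification. Occupancy will be partial, which is adequate for a qualitative positive control.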